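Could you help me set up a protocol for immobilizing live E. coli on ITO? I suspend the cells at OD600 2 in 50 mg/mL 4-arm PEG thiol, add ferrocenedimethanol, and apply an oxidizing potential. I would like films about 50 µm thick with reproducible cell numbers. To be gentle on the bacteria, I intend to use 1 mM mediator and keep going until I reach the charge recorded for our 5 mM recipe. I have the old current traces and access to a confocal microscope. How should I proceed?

Settle the mediator concentration before you choose a time, because at 1 mM you could reach your target charge with almost no gel. The bacteria probably reduce oxidized mediator, which returns to the electrode and carries more current without forming crosslinks. Gel growth depends roughly on the rate of oxidant supply minus the rate of this competing consumption. When the two nearly balance, waiting achieves little. Expect poor growth below about 2 mM and marginal deposition at 2 mM, even with your modest loading.

1. Begin at 5 mM and +0.8 V with the cells present. Extra voltage is unlikely to compensate for less mediator.
2. Label about 0.1% of the PEG with a fluorophore that contrasts with your cell label, since cell positions cannot show empty gel.
3. Keep the delay between loading and deposition constant. Settling can multiply the trapped population without altering thickness.
4. To find how low you can go, cover 0.5–5 mM and 10–120 s, saving every current trace.
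5. Rinse the films and take confocal stacks to measure thickness and count cells.
6. Plot both measurements against Q = ∫I dt, with one curve per concentration. Compare runs of equal charge and note their mean current density, Q/(area × time).
7. Wherever charge climbs while thickness stays flat, raise the concentration. If similarly sized inert beads allow gelation under those conditions, the cells are the likely cause.
8. Once you are comfortably above the threshold, adjust the time. At 5 mM, expect about 60 µm in 60 s, scaling roughly with the square root of time, so try 40 s for your target. Films rarely exceed 100 µm.

The diversion mechanism is inferred, and the threshold rests on one formulation and runs of up to two minutes. Much longer runs are untested. Repeat the calibration if you change the organism, mediator or electrode.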